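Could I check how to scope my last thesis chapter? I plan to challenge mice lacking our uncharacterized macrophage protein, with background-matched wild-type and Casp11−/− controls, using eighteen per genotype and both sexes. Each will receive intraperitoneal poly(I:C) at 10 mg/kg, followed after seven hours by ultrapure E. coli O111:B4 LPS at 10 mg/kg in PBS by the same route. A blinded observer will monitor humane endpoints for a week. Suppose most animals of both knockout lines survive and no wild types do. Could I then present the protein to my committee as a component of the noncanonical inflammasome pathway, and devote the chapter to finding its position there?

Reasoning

Poly(I:C) priming largely bypasses the need for TLR4 to induce caspase-11, so I would expect this challenge to depend on caspase-11, as the knockout control would confirm. With eighteen animals per genotype, both sexes and blinded scoring, such a large survival difference would hardly be chance or observer bias. The protection would be convincing.

But how many ways are there to survive? The mouse must sense poly(I:C), make and respond to interferon, induce caspase-11, deliver LPS to the cytosol, cleave gasdermin D, and then turn that damage into coagulation, vascular leak and shock. Losing any of these steps could resemble Casp11 deficiency. Because the LPS is injected free in PBS, its delivery depends on the host, and at 10 mg/kg it also drives substantial TLR4 signalling. A protein that amplifies cytokine production or tissue injury could therefore determine survival while leaving the inflammasome intact. A whole-animal knockout does not even establish that macrophages are responsible.

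There is also the inactive Casp11 allele carried by 129 strains. Background matching makes that less likely, unless the line came from 129 cells and the targeted gene lies near Casp11. Either that allele or failed priming should show up as missing caspase-11 protein.

I would therefore tell the committee only that the protein is required for full lethality in this model. Pathway membership is possible, but I see a substantial risk that a chapter devoted to its position would search the wrong pathway. Before committing, I would blot for caspase-11 in tissue after poly(I:C) priming, and electroporate LPS into primed macrophages of all three genotypes, measuring gasdermin D cleavage and LDH release. Normal induction with a defective response would justify the proposed chapter. Otherwise, I would frame it around how the protein promotes endotoxic shock, through priming, LPS delivery or downstream injury.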